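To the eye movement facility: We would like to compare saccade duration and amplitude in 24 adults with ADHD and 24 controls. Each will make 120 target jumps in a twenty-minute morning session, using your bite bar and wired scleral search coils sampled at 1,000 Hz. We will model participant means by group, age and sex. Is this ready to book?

Yours is the sort of design in which one group might be harder to record, and a score that responds to recording quality would then single it out falsely. Geneticists meet this when disease genes look unusually connected partly because they come from biological functions with unusual networks. With a slow video headset, the concern is that fidgeting hides the pupil, and the resulting gaps may trim saccades that are only about five samples long.

That requires a signal that drops out when the view of the eye is lost. A search coil sits on the eye and reports its orientation through a voltage induced by a magnetic field. It needs no view of the pupil and keeps recording even behind a closed lid, so neither group will have those gaps.

Please go ahead and book. We will calibrate as usual, and you can fit the model as proposed.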